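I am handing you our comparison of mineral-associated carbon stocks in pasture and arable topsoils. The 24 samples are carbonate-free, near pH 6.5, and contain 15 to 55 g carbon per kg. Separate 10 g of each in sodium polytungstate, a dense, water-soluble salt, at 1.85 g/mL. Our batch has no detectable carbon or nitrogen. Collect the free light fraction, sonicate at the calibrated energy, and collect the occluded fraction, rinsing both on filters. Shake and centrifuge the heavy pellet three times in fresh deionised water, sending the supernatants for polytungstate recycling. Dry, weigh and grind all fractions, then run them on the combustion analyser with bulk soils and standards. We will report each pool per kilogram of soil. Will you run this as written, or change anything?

Your reported mineral-associated pool is whatever remains in the tube at the end, so I have traced what could enter or leave it. The polytungstate brings no detectable carbon, and there are no carbonates to inflate the result. Residual salt would add weight and dilute the measured carbon concentration, but those effects cancel when concentration is multiplied by fraction mass. The light fractions are rinsed on filters, so their particles are largely retained.

The heavy material has a different history. Sonication breaks its aggregates and releases fine clay, while the concentrated sodium salt displaces some of the calcium holding particles together. As long as the solution is salty, the clay stays flocculated and pellets well. The first water wash probably leaves enough salt to maintain that. By the second and third, you have sodium-rich clay being shaken in nearly pure water at a pH that favours dispersion. The finest particles can then stay suspended through an ordinary spin and leave in the recycling bottle.

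Those particles have the greatest surface area and are usually much richer in carbon than the sand and silt left behind. A loss of a few percent of the mass could therefore remove a considerably larger share of the very pool you want. Nor can I assume it cancels between land uses, since pasture and arable soils may differ in aggregation and in the carbon carried by their clay. Your bulk measurements would reveal a shortfall, but could not assign it to a fraction once the liquid was gone.

I think some loss is likely, though its size is uncertain, so I will change the washing step. I will keep each sample's supernatants, recover the fines by a much harder spin or a fine membrane, and return them to that sample's heavy fraction before drying and weighing. I will also measure carbon in the cleared washes and report it separately, because dissolved material has no certain origin. Only then will the liquid go for recycling.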